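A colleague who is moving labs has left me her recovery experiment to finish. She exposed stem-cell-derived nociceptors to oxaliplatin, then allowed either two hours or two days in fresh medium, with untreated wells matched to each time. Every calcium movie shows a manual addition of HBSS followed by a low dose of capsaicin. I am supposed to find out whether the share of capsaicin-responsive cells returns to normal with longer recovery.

A buffer recording from excitable neurons can contain real responses, because adding liquid pushes on the cells. Oxaliplatin can leave them sensitive to this after washout. If roughly one cell in ten reacts, mean + 3 SD lands near the height of a full transient. I could then miss many capsaicin responders at two hours and mistake a changing threshold for changing biology.

I therefore need one noise boundary for both time points. I'll combine the untreated HBSS responses and choose C above their noise, yet under obvious capsaicin peaks. For each addition, ΔF is the smoothed maximum less the baseline just before it. Each well keeps its own HBSS mean + 3 SD as the capsaicin cutoff unless that exceeds C, in which case C replaces it.

Cells with HBSS ΔF over C get their own percentage, since mechanical sensitivity may fade on a different schedule. They may also fire during capsaicin delivery, so claiming receptor specificity will take an antagonist. This rule isn't proven optimal, and I'll trust the time course only if nearby values of C agree.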